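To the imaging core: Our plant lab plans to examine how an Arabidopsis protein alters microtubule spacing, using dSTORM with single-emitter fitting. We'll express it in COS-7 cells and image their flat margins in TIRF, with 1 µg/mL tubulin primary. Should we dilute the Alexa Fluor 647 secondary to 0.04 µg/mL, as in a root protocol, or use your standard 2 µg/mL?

Dense filaments read out molecule by molecule do raise the question of excess label. It becomes harmful when stray light and coinciding flashes obscure individual emitters. In whole roots, walls restrict TIRF, so deeper illumination excites unfocused dye, and standard staining can wreck the reconstruction. Findings vary, so for any root work you should check a series around 0.04-0.1 µg/mL, watching filament continuity.

Your specimen, though, is a thin animal cell lying directly on glass. TIRF confines excitation to a shallow layer, and these are the conditions in which 1-10 µg/mL is routinely successful. The protein's plant origin changes none of the optics, and the root dilution could leave your filaments patchy. Use our standard 2 µg/mL, wash, postfix and image as usual.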